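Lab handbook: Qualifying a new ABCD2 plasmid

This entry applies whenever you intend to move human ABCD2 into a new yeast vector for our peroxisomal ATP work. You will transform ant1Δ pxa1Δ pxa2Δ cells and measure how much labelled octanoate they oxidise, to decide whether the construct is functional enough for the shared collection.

1. Grow transformants overnight at 28°C in 2% ethanol medium lacking oleate and Tween 80. ABCD2, like ABCD3, boosts oxidation after ethanol growth, whereas standard oleate culture makes a good construct look dead.

2. Grow empty-vector cells identically, because the baseline must come from the same medium.

3. Include ABCD1 to confirm that the assay works. It responds on oleate too, so it cannot warn you of using the wrong medium.

4. Assay equal amounts of washed cells, and accept the plasmid if oxidation reproducibly exceeds the ethanol-grown empty vector.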